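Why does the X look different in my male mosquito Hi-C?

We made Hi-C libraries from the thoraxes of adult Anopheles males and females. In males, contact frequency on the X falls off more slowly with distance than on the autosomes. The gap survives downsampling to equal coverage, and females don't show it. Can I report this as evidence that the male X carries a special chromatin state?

Best answer: Mosquitoes pair their homologs in somatic cells, and your male X has no partner. That alone could flatten its curve. Fly polymer simulations predict slower decay after unpairing with chromatin states unchanged, probably because a lone fibre bends more easily and makes relatively more distant contacts. Downsampling cannot undo refolding. Simulate your X with and without homolog tethers, keeping state labels identical and rerunning the dynamics, then compare the slope change with yours. Check silent chromatin too, since a shift there fits lost pairing. The prediction rests on one fly model, so use mosquito parameters where possible.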